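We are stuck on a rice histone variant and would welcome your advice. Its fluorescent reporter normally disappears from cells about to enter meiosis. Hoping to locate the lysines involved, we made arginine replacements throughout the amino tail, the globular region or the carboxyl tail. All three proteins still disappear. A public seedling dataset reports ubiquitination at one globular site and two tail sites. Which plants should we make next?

Most people would now replace every lysine, assuming redundancy. That could deepen the problem, because multiple substitutions can conceal the protection given by one of them. Your globular region remains a candidate.

Make the three reported sites your next targets, individually and as a triple. Each construct then alters the fold at most once. Drive them inducibly to avoid losing gametophytes.

Before the protein is due to disappear, measure old and new mutants against wild type, and do likewise in neighboring cells that keep it. A faint mutant gives an especially weak negative, although a bright one can mislead too.

Next, count the share of equally staged cells with signal in every independent line, and require consistency. If the triple persists, compare the suspected site with the other two combined. If the singles all fail, try pairs. Use localization and photobleaching recovery to rule out stronger chromatin binding, and obtain biochemical evidence before naming an acceptor.

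Concealment of this sort is sparsely documented, so it warrants testing your globular site without predicting that it will win.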